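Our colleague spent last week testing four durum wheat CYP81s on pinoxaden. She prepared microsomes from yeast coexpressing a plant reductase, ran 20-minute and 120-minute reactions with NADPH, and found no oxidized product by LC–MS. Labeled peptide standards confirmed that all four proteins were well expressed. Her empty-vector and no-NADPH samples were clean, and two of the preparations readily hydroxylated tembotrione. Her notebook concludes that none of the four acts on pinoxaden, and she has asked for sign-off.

Pinoxaden was tested only in microsomes, and no enzyme in the run was shown to oxidize it there. That matters because some wheat CYP81s appear inactive on this herbicide as microsomes, yet make small amounts of oxidized product in day-long cultures. The reason is unsettled, so even her longer incubation cannot close the question.

Her other checks are useful but do not support the conclusion. The peptides show that protein is present, and tembotrione shows that two preparations work on tembotrione.

Before sign-off, she should induce all four strains and an empty-vector strain, incubate each with pinoxaden for 24 hours, and compare the supernatants by LC–MS. She should look for oxidized products above the control background and check their accurate masses and fragments. A known pinoxaden oxidizer should be run in both formats if she can obtain one, since without it further blanks remain provisional.

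Any confirmed product would establish turnover, though not a specific activity. Meanwhile, the entry should read "not detected in microsomes; whole-cell test pending." She should not move every assay into cells, which can miss nicosulfuron oxidation that microsomes detect.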